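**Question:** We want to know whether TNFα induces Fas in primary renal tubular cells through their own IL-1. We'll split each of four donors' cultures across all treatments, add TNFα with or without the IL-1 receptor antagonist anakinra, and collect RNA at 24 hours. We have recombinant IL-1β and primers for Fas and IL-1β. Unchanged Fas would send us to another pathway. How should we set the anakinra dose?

**Best answer:** Donor variation is the usual worry, but each of your donors serves as its own control.

I'd think harder about dropping a pathway because an output survives an incomplete block. When a little activity gives a full response, most of that activity can vanish unnoticed. Membrane biochemists meet this with cold detergent, which even weakly raft-associated proteins resist, so weakened association looks normal until the extraction is made somewhat warmer.

Fas may be just as undemanding. In these cells it is nearly maximal at about 40 pg/ml IL-1β, while IL-1β mRNA keeps rising with dose. Whatever signal escapes anakinra could keep Fas high and make a necessary mediator look irrelevant. Indeed, anakinra can cut IL-1β mRNA tenfold and leave Fas fully induced, probably for this reason.

So set the dose on Fas itself. Dilute recombinant IL-1β until 24-hour Fas returns to baseline, going below 1 pg/ml if needed. Choose a dose that fully induces Fas and covers what your cells could plausibly supply, then titrate anakinra against it, seeking a nontoxic concentration that brings Fas near baseline. Run vehicle, TNFα and IL-1β, each with and without that concentration. Unchanged Fas under TNFα supports independence from the receptor only if Fas is blocked in the IL-1β wells.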